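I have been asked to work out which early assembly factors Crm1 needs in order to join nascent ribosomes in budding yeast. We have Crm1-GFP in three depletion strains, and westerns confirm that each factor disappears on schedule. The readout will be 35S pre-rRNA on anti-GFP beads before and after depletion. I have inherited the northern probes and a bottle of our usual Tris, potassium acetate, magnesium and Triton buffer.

I can only measure lost recruitment if undepleted cells give a signal. That bottle suits assembly factors, but it can leave Crm1 without any pre-rRNA, even nucleolar 35S. I will instead bind and wash in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% NP-40, plus protease and RNase inhibitors. I need no added Ran. Since the evidence is only qualitative, I will try both complete buffers on one undepleted extract, requiring 35S, 27S and 20S above an untagged control before scoring any depletion.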